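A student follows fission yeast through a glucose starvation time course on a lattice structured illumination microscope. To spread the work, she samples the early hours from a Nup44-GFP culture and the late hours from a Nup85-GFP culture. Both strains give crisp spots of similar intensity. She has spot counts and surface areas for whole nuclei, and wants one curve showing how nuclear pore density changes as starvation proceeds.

Pore counts depend reproducibly on which nucleoporin carries the tag, even when the markers are equally bright or belong to one subcomplex.

**Question 1. Can she join the early and late measurements?**

She cannot, because the marker changes along with time. A step in the curve could reflect starvation, the marker, or both, and opposing effects could hide a real change.

**Question 2. How should she build the curve?**

She should follow one strain throughout, imaging a fed portion of that culture alongside. For cells at matching cell cycle stages, she calculates density as count divided by surface area, then divides each starved density by the fed mean from that experiment. She plots these ratios across independent replicates, since counts also shift between repeats.

**Question 3. What can the second strain contribute?**

It can confirm the trend through its own full time course and fed control, because trends transfer better than counts. Evidence for marker offsets comes from one species and one pipeline, so she should measure the offset on her instrument by repeatedly imaging both fed strains together.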